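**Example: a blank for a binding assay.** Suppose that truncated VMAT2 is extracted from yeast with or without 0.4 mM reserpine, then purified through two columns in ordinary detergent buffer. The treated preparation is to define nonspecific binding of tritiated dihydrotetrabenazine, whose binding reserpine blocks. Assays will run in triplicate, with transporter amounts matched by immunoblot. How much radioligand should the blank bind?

Unequal protein recovery would be the obvious concern, but the amounts are matched.

Less obviously, this control relies on a blocker staying in place long after its supply has ended. Such persistence depends on conditions, and what holds in an energized vesicle may fail in detergent.

For all its reputation for permanence, reserpine can be absent from VMAT2 prepared this way, for unknown reasons. The blank may therefore bind far more than background, and subtracting it would make active protein look inactive. The evidence is structural and laboratories disagree, so this prediction needs testing.

Make the blank from a portion of the purified, untreated protein, which can take up reserpine without a gradient. Add 100 µM, in molar excess, for two hours on ice. Compare it with the early-treated preparation, which should give higher counts if it has vacant, functional sites. Do this even if early drug shifts the elution peak, because capture of a yeast complex can do that without occupancy or oligomerization.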